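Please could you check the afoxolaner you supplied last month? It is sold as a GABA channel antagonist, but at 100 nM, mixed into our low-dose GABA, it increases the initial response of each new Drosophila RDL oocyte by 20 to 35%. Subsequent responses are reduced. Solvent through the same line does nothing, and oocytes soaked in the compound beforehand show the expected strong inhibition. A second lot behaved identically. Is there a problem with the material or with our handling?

The material is very probably fine, since both lots agree and preincubation gives strong inhibition, and your handling probably is too. An allosteric antagonist can potentiate on first contact. The related isoxazoline lotilaner, arriving with low GABA on previously unexposed Drosophila RDL, raises the first peak by roughly a third and inhibits only later pulses. Your pattern fits, though it needs confirming for afoxolaner. The mechanism is uncertain, but the drug may first occupy a position that increases current before settling where it holds the channel closed.

The main alternative is slightly more GABA in the mixture. At the foot of a steep curve, a 10 to 20% concentration difference could explain your result, and the solvent control only excludes this if it was prepared identically.

To distinguish them:

1. Split one GABA solution, add compound to one half and matched solvent to the other, and apply to fresh oocytes after three stable controls. If the increase disappears, preparation was responsible. Analyze each pulse separately, since averaging can cancel potentiation against inhibition.
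2. If the increase persists, compare approximately EC10 and saturating GABA. Enhanced gating should largely disappear at saturation.
3. Apply compound alone, then test GABA after 10, 30 or 120 seconds, using separate oocytes. This reveals any direct activation and when inhibition takes over.

For routine potency measurements, preincubate for about five minutes, keep the compound present during EC50 GABA pulses, and measure once responses plateau. Use glass and PTFE where possible, hold DMSO at 0.1%, and clean the chamber between oocytes, because afoxolaner carries over readily.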